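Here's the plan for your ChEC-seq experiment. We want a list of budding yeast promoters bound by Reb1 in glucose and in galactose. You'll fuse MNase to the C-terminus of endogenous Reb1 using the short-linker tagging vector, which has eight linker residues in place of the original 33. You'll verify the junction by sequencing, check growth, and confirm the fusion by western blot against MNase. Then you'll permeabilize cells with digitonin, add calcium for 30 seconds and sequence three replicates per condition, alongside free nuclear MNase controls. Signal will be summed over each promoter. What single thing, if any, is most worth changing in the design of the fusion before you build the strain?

The fusion has to leave Reb1 functional and let MNase reach DNA near the sites where Reb1 binds. The shortened linker could bear on both, so it is the natural feature to examine.

Reach comes first. At about 0.35 nm per residue, eight residues span nearly 3 nm when fully extended, and less in a typical conformation. The nuclease itself adds some distance, as does any flexibility in the end of Reb1. A shorter tether could concentrate cuts closer to the motif or favor one side of it, which would matter for interpreting cleavage at single-base resolution. However, Reb1 generally binds in nucleosome-depleted regions, with accessible DNA immediately beside it, and the signal will be summed over whole promoters. Moving cuts by several bases should barely affect which promoters are called. The same tether is also used in both sugars.

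Next, bringing MNase closer could interfere with folding or DNA binding. Reb1 is essential, so serious impairment should appear as a failure to recover the tagged haploid or as poor growth in the planned check. Normal growth cannot exclude every subtle change in binding, but nothing here suggests that eight residues would cause one that 33 would avoid.

Shortening the linker may also remove an epitope tag, since the longer linker in these vectors, from memory, includes 3×FLAG. That would defeat an anti-FLAG western, but this blot detects MNase itself, and no later step needs an epitope. Junction sequencing covers the reading frame.

Finally, tethered MNase can cut open promoters that Reb1 does not occupy, and accessibility changes between glucose and galactose. A longer linker would not cure that. The brief digestion and the free nuclear MNase controls already address it.

None of these risks is substantial enough to justify altering the fusion for a promoter-level binding list. The strain should be built with the eight-residue linker as planned.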